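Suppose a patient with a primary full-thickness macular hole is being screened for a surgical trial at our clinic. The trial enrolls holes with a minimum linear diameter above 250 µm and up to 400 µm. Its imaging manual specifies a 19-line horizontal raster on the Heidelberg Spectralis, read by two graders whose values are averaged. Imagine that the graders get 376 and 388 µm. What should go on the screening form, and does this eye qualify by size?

A value just below 400 µm should catch your attention, so let us recall why. On this instrument, 19-line horizontal rasters size primary holes about 50 µm smaller on average than radial scans, which is enough to change the size group for about one hole in five. The likely reasons are that horizontal lines miss the long axis of an oval hole and that widely spaced lines miss its center. When the choice of scan is ours, we therefore center a radial scan on the hole and measure the narrowest gap in its widest section.

Now look at who chose the scan here. The manual specifies the raster, so the trial's limits refer to raster values, and every other participant will be admitted on that basis. If we substituted a radial value, we would be applying a different entry rule from everyone else. Nor could we claim to be improving the trial, since radial sizing has not been shown to be closer to true size or better at predicting surgical outcome.

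So we proceed in the usual way. First, acquire the 19-line raster with the manual's settings, and check that it meets the manual's quality requirements. Second, have each grader go through the lines crossing the hole and select the one where it is widest. Third, on that line, measure the narrowest gap between the hole's walls, parallel to the pigment epithelium and clear of any operculum. Fourth, average the two readings as instructed, adding nothing for scan pattern.

With our supposed numbers, the average is (376 + 388) / 2 = 382 µm, which lies within the entry range. Write "382 µm, 19-line horizontal raster" on the form, and mark the eye as eligible by size.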